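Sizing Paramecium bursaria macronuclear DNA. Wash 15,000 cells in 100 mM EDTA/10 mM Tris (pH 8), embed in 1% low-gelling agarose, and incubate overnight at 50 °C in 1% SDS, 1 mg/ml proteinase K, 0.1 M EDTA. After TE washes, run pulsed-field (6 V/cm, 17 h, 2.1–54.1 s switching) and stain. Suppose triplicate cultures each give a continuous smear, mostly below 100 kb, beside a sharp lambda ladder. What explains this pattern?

A smear could reflect either naturally short molecules or long ones broken during preparation, so it helps to follow the DNA from the living cell to the gel.

During washing, the cell loses its external calcium and magnesium, stops swimming and may become leaky. Its nucleases could then reach the chromatin, but 100 mM EDTA strongly suppresses the metal-dependent ones, and pH 8 disfavours the acid nucleases of digestive vacuoles. The DNA remains packed in the macronucleus through pipetting and embedding, so it experiences little shear. Within minutes of entering the lysis solution, SDS and proteinase K begin destroying the remaining enzymes. By the time the DNA is naked, agarose supports it, and a night at 50 °C does little harm.

Reducing chromosomes of several hundred kilobases to this size would require multiple double-strand breaks in nearly every molecule, in all three preparations. That is unlikely under conditions that routinely preserve megabase DNA. The sharp ladder argues against damage or poor resolution during the run, although it cannot vouch for the lysis.

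Algal symbionts could contribute DNA, but their walls largely resist this treatment, and their intact nuclear chromosomes would run well above 100 kb.

The likeliest explanation is therefore that the macronuclear DNA really consists of short molecules of many lengths. Ciliates fragment their germline chromosomes, add telomeres and amplify the pieces during macronuclear development, and extensive, variable fragmentation gives too many sizes to resolve as bands. Sequencing molecules with telomeres at both ends would independently confirm their lengths.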